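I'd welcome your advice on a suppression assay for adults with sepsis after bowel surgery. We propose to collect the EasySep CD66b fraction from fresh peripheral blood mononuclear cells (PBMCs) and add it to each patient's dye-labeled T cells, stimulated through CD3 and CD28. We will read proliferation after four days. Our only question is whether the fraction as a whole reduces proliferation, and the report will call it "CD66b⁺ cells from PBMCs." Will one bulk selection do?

Compare stimulated T cells with and without the complete selected fraction, keeping the number of T cells and the stimulus constant. That comparison answers your question, and one bulk selection is sufficient for it.

In adult surgical sepsis, the EasySep CD66b product from fresh PBMCs includes monocytic cells bearing CD14 as well as granulocytic cells. This leads to error when someone assigns the product's activity to the granulocytes. Your claim concerns the entire fraction, so it holds whichever cells within it are responsible.

Set up replicate wells at several ratios of selected cells to T cells, such as 1:1, 1:2 and 1:4. Include the usual unstimulated T cells to locate the undivided dye peak. Add the selected cells promptly after isolation. On day four, gate live T cells and measure dye dilution. Calculate percent suppression as 100 × (1 − proliferation with the fraction/proliferation without it), using each patient's own stimulated control.

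Keep your proposed name for the cells and run the assay as designed.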